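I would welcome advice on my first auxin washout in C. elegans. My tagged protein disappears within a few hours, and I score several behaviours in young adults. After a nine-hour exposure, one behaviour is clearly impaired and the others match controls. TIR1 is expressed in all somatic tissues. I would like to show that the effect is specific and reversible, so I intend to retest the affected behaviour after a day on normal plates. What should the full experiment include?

Keep all the behaviours in the experiment. Those that look normal may just respond slowly, and moving the worms does not immediately restore their protein. Your retest could show one function returning while missing another that is failing.

Start with the essential measurement, a time course on uninterrupted auxin. Test every behaviour at intervals between about 1 and 24 hours, offsetting the starts so that all animals are scored at one age. Use young adults, since larval timings may differ even in their order. The most demanding behaviour need not go first.

See which onsets fall beyond nine hours. Those behaviours would be expected to pass your original test, so they offer no support for specificity.

Follow the protein after removal, separately for each exposure length. Allow days, and expect that longer exposures may give a weaker return. The briefest exposure that produces your defect is the best test of reversal.

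From those curves, work out how long protein is low altogether, including the time on normal plates. Any behaviour whose delay is shorter than that span could decline.

Now do the washout, scoring everything at 0, 24 and 48 hours against age-matched controls. A behaviour that is normal throughout is unaffected. One that starts poor is either recovering or persistently impaired, and one that starts normal and then drops has a delayed onset.

In parallel, compare tagged animals with and without TIR1, both off auxin. A deficit there points to leaky degradation and perhaps to a behaviour that tolerates chronic partial loss badly.

Finally, state reversibility separately for each behaviour. One that stays impaired may need more protein than has yet returned. If you suspect a neuronal requirement, repeat with neuron-specific TIR1. Support for late decline comes from one protein and one degron system, and your time courses will show whether it applies to yours.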